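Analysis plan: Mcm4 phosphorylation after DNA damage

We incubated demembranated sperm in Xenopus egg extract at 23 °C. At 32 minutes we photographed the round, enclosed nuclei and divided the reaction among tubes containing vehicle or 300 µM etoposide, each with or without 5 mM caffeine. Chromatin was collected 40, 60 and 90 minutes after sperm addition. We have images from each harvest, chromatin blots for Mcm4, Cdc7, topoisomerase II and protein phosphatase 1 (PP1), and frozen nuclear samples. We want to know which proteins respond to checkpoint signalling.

We will compare drug with vehicle directly and interpret caffeine reversal in the usual way.

That comparison can mislead when etoposide is present while sperm decondense. The drug then traps topoisomerase II on chromatin, stunts the nuclei and lowers bound Cdc7 independently of the checkpoint, probably leaving too little kinase to oppose PP1. Our nuclei had already formed when they met the drug at 32 minutes. Their assembly was undisturbed, so the existing samples are suitable.

1. We will verify checkpoint activation by blotting the nuclear samples for phosphorylated Chk1, and confirm that caffeine suppresses it. Without this, an unchanged Mcm4 band would tell us little.

2. We will draw one box around the whole Mcm4 band in each lane and divide it into equal upper and lower halves. After background subtraction, percentage hyperphosphorylation will be calculated as 100 × upper signal / total signal.

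3. We will normalise Cdc7, PP1 and topoisomerase II to chromatin loading and measure nuclear size from the images.

4. We will compare etoposide with vehicle within each harvest time, because chromatin composition changes as replication proceeds.

5. We will assess caffeine rescue for each measurement separately, using caffeine alone as the reference. A reversed change will be reported as checkpoint-dependent. This means that the checkpoint is necessary for it, although it may not be sufficient.

6. If PP1 rises while the Mcm4 shift holds steady, we will report both findings as they stand. Cdc7 normally outpaces PP1, so this pattern is compatible with an active checkpoint.

Results on these responses are mixed across laboratories. We will therefore use the measurements from step 3 to check that nuclear size and Cdc7 behave as expected in our extract.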